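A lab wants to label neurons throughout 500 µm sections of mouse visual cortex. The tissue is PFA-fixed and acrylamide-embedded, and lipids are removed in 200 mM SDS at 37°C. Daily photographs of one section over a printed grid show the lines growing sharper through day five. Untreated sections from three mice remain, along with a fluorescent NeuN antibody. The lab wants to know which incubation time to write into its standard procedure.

The photographs measure light transmission, which says nothing about whether NeuN remains recognizable to its antibody. SDS opens paths by removing lipid, but probably also damages epitopes. These opposing effects imply an optimum. For such sections it lies around one to two days, with labeling already shallower at three.

To locate it, clear sections from each mouse for each of those three durations. Antibody moves inward over time, so stain for only 18–24 hours, while differences remain visible. Image right through at fixed settings.

At depth z, pixels within segmented cells contain label plus background, whereas the other pixels estimate background alone. The specific signal is therefore:

S(z) = mean inside the mask − mean outside the mask.

Define penetration as the depth where S(z) drops to half its maximum. This ratio discards absolute brightness, and fewer epitopes capture less incoming antibody, so damage can inflate it. Hence choose the duration giving both deep penetration and a high maximum, then verify central labeling after full staining. Since findings vary among laboratories, measure this optimum for every antibody you use.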